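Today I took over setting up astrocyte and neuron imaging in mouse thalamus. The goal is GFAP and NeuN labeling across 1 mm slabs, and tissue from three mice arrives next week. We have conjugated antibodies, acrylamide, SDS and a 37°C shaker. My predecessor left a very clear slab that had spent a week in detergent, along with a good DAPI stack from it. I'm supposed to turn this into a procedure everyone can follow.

That slab shows that light gets through and DNA is still there. Neither tells me about protein epitopes. In 500 µm sections in 200 mM SDS at 37°C, antibodies do best after a day or two and already reach less far after three, probably because their binding sites are damaged. I won't assume that doubling the thickness justifies a week. The evidence is limited and labs disagree, so I need my own depth profiles.

1. I'll fix in 4% PFA at 4°C for 48 hours and embed in 4% acrylamide with no PFA added. I'll prepare 500 µm test sections and 1 mm slabs, storing spares in PBS with azide at 4°C.
2. My baseline will be 48 hours at 37°C in 200 mM SDS with 20 mM each of sodium borate and sodium sulfite, pH 8.5–9. Most importantly, every mouse will also contribute 24-hour and 72-hour sections.
3. A day's wash in PBS with 0.2% Triton X-100 comes next, ending with an additional hour at 50°C. I won't boil in citrate or exceed 70°C.
4. I'll stain at 5 µg/mL and room temperature for only 18–24 hours, so poor penetration shows. Extra sections will each differ from baseline in one respect: gel PFA, heating or staining temperature.
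5. I'll image from face to face with locked settings, segment each plane, and take the mask's mean intensity minus the mean outside it.
6. For each antibody, I'll rank conditions by the depth where that value has halved from its maximum. I'll record brightness alongside, because epitope loss reduces antibody depletion and can flatter the ranking.
7. I'll merge the helpful changes that don't substantially hurt either target, separating the stains if necessary.

Finally, I'll recheck clearing time at 1 mm, allowing fourteen days for staining. I'll circulate the procedure once both markers label the center.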